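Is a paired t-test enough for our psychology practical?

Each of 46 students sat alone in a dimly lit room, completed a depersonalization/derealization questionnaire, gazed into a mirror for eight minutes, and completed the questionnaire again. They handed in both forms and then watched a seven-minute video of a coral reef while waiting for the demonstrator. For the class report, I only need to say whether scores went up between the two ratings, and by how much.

Scores like these come from people describing how detached they feel at the time, so each rating can reflect whatever they have just been doing. That includes passively watching nature footage alone in low light, which can increase detachment in people with average or high trait dissociation. When such footage serves as the control, both groups may rise and the induction can look ineffective.

Your students saw the reef after handing in their forms. It could not have influenced either rating, and it supplies no comparison scores. The paired test is right for your question.

Subtract each student's first score from the second, and plot the differences to check for extreme values or strong skew. Then calculate t = mean difference / (SD of differences / √46), with 45 degrees of freedom. Report the mean difference with its 95% confidence interval, which extends about 2.01 standard errors on either side.

As with any single-group design, describe this as the change over the gazing period, because it does not separate the mirror from the setting.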